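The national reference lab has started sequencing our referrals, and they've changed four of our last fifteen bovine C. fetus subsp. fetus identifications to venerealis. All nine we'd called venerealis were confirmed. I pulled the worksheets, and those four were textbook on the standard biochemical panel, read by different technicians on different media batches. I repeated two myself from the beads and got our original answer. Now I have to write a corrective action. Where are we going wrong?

Your technicians are probably doing nothing wrong. The likely fault is the standard panel's glycine cutoff. It takes growth in 1% glycine to mean subsp. fetus, but venerealis can tolerate up to 1.1%, so that call should require growth above 1.1%. Biovar intermedius also produces H2S and reduces selenite, so one growing at 1% looks like textbook subsp. fetus. Reproducible results across staff and batches, with every error in one direction, fit this well.

Less likely is a heavy inoculum or incorrect concentration written into the SOP, although your nine correct venerealis calls argue against a gross fault. Mixed cultures or referral mix-ups come a distant third.

I would build the corrective action this way:

1. Contain the problem now. Report bovine isolates as "C. fetus, subspecies pending" and refer them all, warning clients that venerealis is not excluded.
2. Amend the four reports and call the submitting veterinarians, since infected animals may still be breeding. Check notification and export obligations.
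3. Ask the reference laboratory whether its calls rest on core genome phylogeny, which is stronger than a single marker, and whether the four cluster together. They may represent one local lineage.
4. Retest the four in duplicate on a glycine series, such as 0, 1.0, 1.1, 1.2, 1.3 and 1.5% (w/v of final volume, including blood), with a McFarland 1 inoculum and sequenced controls of both subspecies. If they grow at 1% but only the subsp. fetus controls grow above 1.1%, the cutoff explains it. Otherwise, have the reference laboratory phenotype the cultures it sequenced. If its results differ, check your inoculum, formulation and incubation against theirs using reference strains of both subspecies. If those match, sequence purified colonies from your beads.
5. Review earlier bovine subsp. fetus reports and refer stored isolates, starting with bulls, abortions and infertile herds.
6. Revise the SOP to use the series and require genomic confirmation of subspecies, since the higher cutoff can still miscall an isolate and may differ on your medium. Validate it and any replacement PCR against your 24 sequenced isolates first, because targets such as parA and ISCfe1 also misclassify some strains. Audit reports after six months to show effectiveness.

Once step 4 supports it, the root cause could read: "The 1% glycine test, although correctly performed, permits growth of some C. fetus subsp. venerealis strains and so does not reliably distinguish them from subsp. fetus."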